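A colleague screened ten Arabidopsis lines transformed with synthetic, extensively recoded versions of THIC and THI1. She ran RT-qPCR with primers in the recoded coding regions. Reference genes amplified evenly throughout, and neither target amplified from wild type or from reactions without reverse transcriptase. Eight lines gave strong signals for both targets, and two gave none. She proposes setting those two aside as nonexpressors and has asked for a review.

Screening with coding-region primers is routine, and it fails when they also amplify the plant's own THIC and THI1. Native expression can then drop as the transgenes work, leaving a thiamin-rich line with unremarkable totals. Here, however, the primers recognize only the recoded copies, as the blank wild type confirms. No change in the native genes could hide their expression, so her reading is sound. She should set the two negative lines aside, rank the other eight against the weakest confirmed expressor, and proceed to vitamin measurements.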